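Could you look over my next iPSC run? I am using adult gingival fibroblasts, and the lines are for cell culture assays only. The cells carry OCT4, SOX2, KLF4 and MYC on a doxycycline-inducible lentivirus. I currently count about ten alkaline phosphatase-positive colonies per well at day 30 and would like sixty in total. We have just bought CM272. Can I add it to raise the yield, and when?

Most people would simply add the drug to their existing protocol beside a vehicle control, and that is right here. CM272 becomes a serious risk when factor supply depends on a replicating RNA vector such as Sendai. There it can wipe out colonies, probably by inducing interferon genes. Your factors come from integrated lentiviral DNA, which needs no RNA replication, and the drug is not expected to change their expression. Keep your system and proceed as follows.

First, establish the dose on spare gingival fibroblasts. Start with 200 nM for 48 hours and include a few nearby concentrations. Measure H3K9me2 relative to total H3, and count the cells. Choose a concentration that lowers the mark while leaving proliferation intact. Be careful going upward, because around one and a half times the starting dose can cut growth by about half.

Second, seed treated and vehicle wells from the same donor and transduced batch, recording the number of cells in each. Three wells per arm is a sensible start. At your present yield, those six wells should give about sixty colonies even without a benefit.

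Third, treat for the 48 hours immediately before doxycycline. Go straight from drug medium into induction medium. H3K9me2 recovers within two days of withdrawal, so a weekend gap could waste the treatment. Giving the drug later also helps, though slightly less.

Fourth, culture as usual and score around day 30. CM272 helps the factors bind chromatin and should increase colony number, but do not expect colonies sooner. Pick any clones you want to keep before fixing the plates.

Finally, divide positive colonies by cells seeded for each well, then divide mean treated efficiency by mean vehicle efficiency. Roughly threefold is a reasonable expectation, although your cells may differ. Use your own measured yield to size later runs.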